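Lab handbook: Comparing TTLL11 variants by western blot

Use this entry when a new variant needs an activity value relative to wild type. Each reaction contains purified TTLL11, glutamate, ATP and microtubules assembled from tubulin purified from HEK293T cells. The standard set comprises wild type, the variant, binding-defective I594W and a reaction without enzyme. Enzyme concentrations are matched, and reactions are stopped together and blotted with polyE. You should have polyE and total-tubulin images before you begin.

1. Check the substrate. In lysates of TTLL11-transfected HEK293T cells, an unidentified glutamylated protein between α- and β-tubulin makes binding mutants look active. These reactions use purified components, so ordinary densitometry applies.
2. Box the whole tubulin region, because its polyE signal belongs to tubulin. Stay within the linear range so that intensity tracks modification.
3. Divide by total tubulin to correct for loading.
4. Subtract the value without enzyme to remove pre-existing glutamylation.
5. Divide by the similarly corrected wild-type value to obtain relative activity.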